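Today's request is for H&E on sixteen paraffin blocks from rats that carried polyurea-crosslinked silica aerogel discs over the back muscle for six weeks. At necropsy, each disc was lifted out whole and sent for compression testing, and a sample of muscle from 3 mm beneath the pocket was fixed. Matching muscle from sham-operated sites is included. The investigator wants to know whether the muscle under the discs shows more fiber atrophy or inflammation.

A hasty reply from me would call for special slides and hold up the job to protect material that is not in these blocks. The aerogel's name caught my attention because, when it is sectioned in place, it survives the wax and the blade but readily lifts off poly-L-lysine, silane or Superfrost slides as staining begins. That leaves a hole resembling resorption, and egg albumin-coated glass would be my starting choice to prevent it.

These discs, though, went whole to mechanical testing. I have only muscle, sampled away from the implant surface, and the question concerns that muscle. There is no aerogel slice to come loose or to carry cells away with it.

I will therefore cut at 5 µm onto our usual Superfrost slides, dry them and run routine H&E, with implant and sham samples in the same batch. I will code the slides, then have fiber size and inflammatory infiltrate compared between groups. The findings can be read in the ordinary way, as a description of the underlying muscle.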